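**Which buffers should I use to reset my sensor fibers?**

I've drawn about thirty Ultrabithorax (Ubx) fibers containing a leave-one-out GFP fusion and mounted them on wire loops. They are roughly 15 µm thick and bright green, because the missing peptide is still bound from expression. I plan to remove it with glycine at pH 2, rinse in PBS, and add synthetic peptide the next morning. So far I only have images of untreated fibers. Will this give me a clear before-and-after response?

**Best answer:** Probably not, because your buffers need much more salt. The fibers may go dark and stay dark. Ubx is positively charged, and negative residues around the emptied GFP pocket appear to stick to it on neutralization, shutting out new peptide. GFP's small net charge hides this risk.

Screen that attraction during both stripping and refolding:

1. Strip in 100 mM glycine-HCl, pH 2.0, with 1.25 M NaCl.
2. Wash three times in 100 mM sodium phosphate, pH 8.0, also with 1.25 M NaCl.
3. Incubate overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0.

Aim for 1.0–1.25 M in the first two steps. There, 0.5 M is too little, while 1.5 M leaves enough background to hide the response, possibly by trapping old peptide.

The mechanism is inferred and the range rests on limited evidence, so carry some loops through without fresh peptide. Those should stay dim while the others brighten.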